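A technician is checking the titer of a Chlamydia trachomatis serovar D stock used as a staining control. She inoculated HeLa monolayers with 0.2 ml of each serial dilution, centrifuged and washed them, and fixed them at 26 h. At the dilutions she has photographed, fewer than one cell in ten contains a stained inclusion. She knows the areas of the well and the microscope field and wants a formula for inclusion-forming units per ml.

Each inclusion traces back to one infectious unit, provided infection is sparse and progeny have not yet escaped. The second condition fails for Anaplasma phagocytophilum in RF/6A cells, where release begins near 18 h and a 26 h count calls for chloramphenicol at 16 h. Serovar D, however, exits at around two days or later. Her plate still holds its first round of infection, so the usual calculation applies without a block or correction.

Let T be the stock titer, D the fold dilution and V the inoculum volume in ml.

1. The well receives T × V ÷ D infectious units.
2. Few cells receive more than one, so fusion of inclusions within a cell matters little, and the well develops about that many inclusions.
3. A field of area a samples a fraction a ÷ A of a well of area A. Its expected count is therefore n = (T × V ÷ D) × (a ÷ A).
4. Rearranging gives T = n × (A ÷ a) × D ÷ V.

She should insert her mean count and V = 0.2, then confirm that neighboring dilutions give similar titers.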